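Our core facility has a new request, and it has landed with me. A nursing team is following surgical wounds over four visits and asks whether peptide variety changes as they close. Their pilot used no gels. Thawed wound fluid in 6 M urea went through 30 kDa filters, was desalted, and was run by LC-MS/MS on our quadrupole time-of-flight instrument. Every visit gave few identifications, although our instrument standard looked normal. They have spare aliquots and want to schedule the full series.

A short list from this instrument raises the same question as a nearly blank gel. Filtering with only urea leaves much of the peptide variety unrecovered, and that happens before any detector is involved. Longer gradients won't bring back missing material. I need to try RapiGest or trifluoroacetic acid (TFA) ahead of the filter before anyone compares visits.

I'll choose one plentiful sample so that the biology stays constant, and draw three 100 µL portions, since a half or quarter of that volume yields fewer identifications. Each receives 300 µL of new 8 M urea in 10 mM Tris at pH 7.4. Portion A stays that way, B includes RapiGest to 0.05% final, and C includes TFA to 0.1%. All three sit at room temperature for 30 minutes.

Next comes a 30-minute spin at 14,000 g in 30 kDa regenerated cellulose units prerinsed with buffer, followed by a 100 µL extraction buffer wash collected into the same tube. I'll add a visual check by silver-staining a 10–20% Tricine gel with roughly 22 µL per filtrate and 1 µL of the starting fluid.

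From each filtrate, 80 µL is acidified with 5 µL of 10% formic acid, desalted on a StageTip and injected without a digest. I'll search without enzyme specificity, permit deamidation and oxidised methionine, and filter to a 1% false discovery rate.

If B or C beats A, the pilot was limited by extraction, and every visit gets prepared in the winning buffer. The score is distinct peptides, because parent protein counts may barely move. These conditions haven't been widely validated, and counts depend on the instrument, so I won't promise a particular total.

Before booking the series, I'll run one mixture through two separate filters and check the overlap. The quote must include replicate preparations and injections, or a peptide missed by chance could look as though it vanished during healing.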